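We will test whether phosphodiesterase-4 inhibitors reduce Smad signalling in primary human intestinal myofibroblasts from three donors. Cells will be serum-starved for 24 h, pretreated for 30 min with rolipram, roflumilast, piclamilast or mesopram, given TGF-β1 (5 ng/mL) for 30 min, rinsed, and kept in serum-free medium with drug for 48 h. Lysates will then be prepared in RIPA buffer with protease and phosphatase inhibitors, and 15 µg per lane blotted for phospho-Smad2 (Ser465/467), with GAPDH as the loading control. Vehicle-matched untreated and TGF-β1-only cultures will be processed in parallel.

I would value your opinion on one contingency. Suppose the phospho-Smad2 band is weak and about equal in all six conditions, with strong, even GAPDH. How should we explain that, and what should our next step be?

TGF-β receptors phosphorylate Smad2 within minutes, and the signal usually peaks at about 30–60 minutes. Once ligand is removed, receptor activity declines and phosphatases return phospho-Smad2 towards baseline over several hours. Phosphatase inhibitors in the lysis buffer preserve only what remains at harvest.

Your cells are harvested 48 h after a 30-minute pulse, so the likeliest explanation is that the response has come and gone, leaving basal phosphorylation in every lane. The decisive observation is that TGF-β1 alone is no higher than untreated. With no induced signal to reduce, the blot cannot tell you whether the inhibitors work. Even GAPDH confirms only comparable loading.

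Next, run a short time course with TGF-β1 alone, lysing at 0, 30, 60 and 120 minutes. Then repeat the drug comparison in all three donors at the peak, normalizing to total Smad2 and including a receptor inhibitor such as SB431542 as a control for suppression. If there is still no early induction, check the TGF-β1 stock and the antibody.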